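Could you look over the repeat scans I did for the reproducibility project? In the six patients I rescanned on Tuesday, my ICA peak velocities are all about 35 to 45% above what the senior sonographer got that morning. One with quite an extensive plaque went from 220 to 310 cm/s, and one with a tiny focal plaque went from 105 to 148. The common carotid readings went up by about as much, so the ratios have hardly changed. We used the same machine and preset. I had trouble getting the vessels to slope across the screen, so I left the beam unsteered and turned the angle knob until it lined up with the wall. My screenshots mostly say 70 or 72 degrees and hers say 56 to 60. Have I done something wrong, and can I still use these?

Yes, the angle is almost certainly the problem, and it's easily fixed. Lining the cursor up with the wall was right, but the knob only changes the calculation, so your beam was still meeting the flow at about 70 degrees. There, spectral broadening inflates the peak, and setting the cursor just 5 degrees too high adds about 30%. Both arteries were affected alike, which is why your ratios held.

I wouldn't use these velocities for grading or in the main reproducibility analysis, since both your examples cross a usual threshold (125 and 230 cm/s). Don't rescale them to 60 degrees either, because the cursor would no longer match the vessel. Keep them as a labelled protocol deviation, with the ratios reported separately, and tell the senior sonographer in case any reached a clinical report.

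Next time, steer the beam about 20 degrees, then rock the probe heel to toe on plenty of gel until the cursor lies along the flow at 60 or just under. Setting 60 first and moving the probe to fit makes this easier. If the vessel stays awkward, try a more posterior window.

To confirm the cause, scan a colleague's common carotid both ways, which takes five minutes. Then repeat the six if you can, with both of you scanning the same day, blinded, at an agreed angle.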